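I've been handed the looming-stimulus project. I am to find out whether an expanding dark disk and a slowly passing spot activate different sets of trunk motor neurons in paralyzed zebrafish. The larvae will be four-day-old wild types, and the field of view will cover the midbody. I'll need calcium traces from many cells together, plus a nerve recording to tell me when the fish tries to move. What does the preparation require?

I should stop dissecting as soon as the skin is off. My instinct is to clear a path to the nerves, but at this age most midbody motor neurons near the skinned area load from a dye bath with the muscle intact. Going deeper would only give me a harder operation.

I'll need one 50 µg tube of Calcium Green-1 AM, dissolved in 20 µL of 1:4 Pluronic F-127:DMSO and then diluted 1:50. I'll anesthetize, peel both flanks, allow an hour in dye, and rinse thoroughly with zebrafish Ringer's. The anesthetic has to be gone before I show any stimuli. Imaging at 20 Hz then picks up swim-related signals in paralyzed larvae, which I can line up with the nerve trace.

How much of the pool will I see? Rhod-2 AM labels around 85%, with about 5% of its labeled cells off target, but I'd be guessing if I quoted that for my green dye. I'll compare the two stimulus responses within each labeled cell.

My fish are the right age and I'm in the right region, so I'll order the dye and use the recipe unchanged.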